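Can a comparison be unfair when everything is treated alike? In one platelet test, blood diluted with calcium-containing saline clumps more strongly than blood diluted with plain saline, provided it has rested. Run both straight after collection and, for unknown reasons, plain saline seems to win. A ranking can belong to the conditions as much as to the contestants.

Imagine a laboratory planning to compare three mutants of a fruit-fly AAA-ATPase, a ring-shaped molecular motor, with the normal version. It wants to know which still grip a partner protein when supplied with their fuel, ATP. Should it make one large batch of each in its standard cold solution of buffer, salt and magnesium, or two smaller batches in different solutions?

The large batches stake everything on one environment, and a contestant far from its comfort zone tends to be undersold. The purification solution, like the blood's waiting time, could set the order. This one contains neither ATP nor its spent form, ADP, so a mutant that copes poorly without them could be declared broken.

That happens in one related motor, where purifying with ADP can restore a lost interaction or unmask a hidden fault. Why is uncertain, but a last-minute dose of ATP is no substitute. The smaller batches should show whether the fly protein behaves similarly. The laboratory should halve the cells for every version, including the normal one, and purify one half with 1 mM ADP throughout and the other with none. It should then even out ADP in the final tests, and compare each mutant with the normal protein from the same solution.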